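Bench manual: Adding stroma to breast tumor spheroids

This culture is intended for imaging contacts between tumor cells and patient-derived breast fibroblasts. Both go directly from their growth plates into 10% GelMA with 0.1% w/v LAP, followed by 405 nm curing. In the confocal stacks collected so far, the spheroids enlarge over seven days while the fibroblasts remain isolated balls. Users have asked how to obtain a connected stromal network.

The telling detail is that the fibroblasts meet illuminated LAP unprotected. That combination can kill pancreatic stromal cells, probably through radicals, even while tumor spheroids thrive. Longer culture would not revive them.

1. Stain existing gels for live and dead cells, since roundness can conceal death.
2. Dissolve N-acetylcysteine (NAC) at 163 mg/mL for a 1 M stock. It is acidic, so bring it to pH 7 with sodium hydroxide.
3. Immediately before harvest, give the fibroblasts 5 mM NAC in medium for two hours at 37 °C. This is the key step, supplying a scavenger and glutathione precursor ahead of exposure. Spheroids can skip it.
4. Wash three times in PBS before detaching, because leftover antioxidant can impede gelation.
5. Embed and cure promptly, trying 0.1 mg/mL LAP and 5.5 mW/cm² for 120 seconds to limit damage. The present recipe contains ten times that much LAP, so confirm that stiffness remains adequate.
6. Compare viability and networks with and without NAC on day 7, because rescue is incomplete and needs validating in breast fibroblasts.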